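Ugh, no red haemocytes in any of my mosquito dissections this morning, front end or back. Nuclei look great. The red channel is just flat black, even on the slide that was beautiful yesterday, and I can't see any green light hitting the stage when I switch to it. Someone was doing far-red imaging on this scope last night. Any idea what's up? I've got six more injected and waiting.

The scope is almost certainly still set up for far-red. With no green light at the stage and yesterday's slide also black, your staining isn't the suspect. Put that slide back on and check these in order:

- The red cube may have been swapped out, or your channel may now point to the Cy5 position. Select TRITC or Cy3 by hand and read the label, since CM-DiI needs excitation around 550 nm and emits around 570 nm.
- The green LED or 543/561 nm laser may be off or at zero. Turn it on and reload your configuration, or reuse the settings from yesterday's image.
- A separate excitation wheel or slider may have been moved, so check that it matches the cube.

If green light returns but the image stays black, look down the eyepieces on a widefield scope. Red cells there point to the camera's emission filter or exposure. If there's still no green, ask last night's user what they changed, then call the facility manager about a failed source.

Keep the six on schedule, and don't let their incubation run on while you troubleshoot. Fix them in formaldehyde, dissect, mount in aqueous medium and keep them dark at 4°C. CM-DiI survives fixation, so you can image later today or tomorrow, on another scope if necessary.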